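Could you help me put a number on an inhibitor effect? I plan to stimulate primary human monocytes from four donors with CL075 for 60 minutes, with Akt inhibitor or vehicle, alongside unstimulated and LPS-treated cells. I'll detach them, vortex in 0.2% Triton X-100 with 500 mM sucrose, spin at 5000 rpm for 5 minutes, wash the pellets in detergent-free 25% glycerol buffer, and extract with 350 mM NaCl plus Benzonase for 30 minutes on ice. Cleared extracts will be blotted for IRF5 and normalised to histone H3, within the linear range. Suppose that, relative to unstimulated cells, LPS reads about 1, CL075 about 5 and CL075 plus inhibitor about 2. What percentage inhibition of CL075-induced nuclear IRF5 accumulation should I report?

Let's start with what the inhibitor can act on. Unstimulated cells sit at 1 and CL075 takes them to 5, so the induced accumulation is 4 units. With inhibitor we read 2, leaving 1 induced unit. Comparing 2 directly with 5 would give 60%, but that counts baseline signal as part of the response.

Now we should ask whether the signal is really nuclear. Resting monocytes hold much of their IRF5 in the cytosol, and some could travel with the pellet without H3 revealing it. However, Triton releases soluble cytosol and the wash removes most of what remains. Any residue that is similar across samples also cancels when we subtract the baseline. Even if the entire unstimulated signal were carryover, our differences would be unchanged. To create the CL075 response, contamination would have to rise several-fold with that agonist and fall again with inhibitor. That is unlikely with identical handling, and LPS staying at 1 argues against activation in general making the pellets dirtier. That LPS reading is also plausible biologically, since TLR8 drives IRF5 much more effectively than TLR4 in human monocytes. A tubulin or GAPDH reprobe would document the purity.

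We might also wonder about H3, because 350 mM salt alone extracts core histones poorly. Here Benzonase helps release chromatin, and although salt and cold slow it, every sample gets the same treatment. Incomplete recovery would only matter if it differed substantially by condition, which we have little reason to expect after an hour's stimulation.

So we calculate (5 − 2)/(5 − 1) and report about 75% inhibition of CL075-induced nuclear IRF5 accumulation at 60 minutes. We should work this out for each donor against that donor's own unstimulated baseline, then give the mean and spread of the four values.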